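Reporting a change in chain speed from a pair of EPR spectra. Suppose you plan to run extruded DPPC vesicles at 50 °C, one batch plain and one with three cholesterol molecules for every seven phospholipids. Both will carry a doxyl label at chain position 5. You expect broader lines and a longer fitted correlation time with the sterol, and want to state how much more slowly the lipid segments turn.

A longer label time doesn't establish slower lipids. In simulations of this mixture, the label slows about twofold, whereas host carbon 5 orders strongly and its effective time hardly moves. Other labs' results are mixed, so check your own case.

Simulate both labelled batches at 50 °C. Track the normalised cross products of the label's N–C bonds and of host carbon 5's C–H bonds. Calculate C(t) = ⟨P2(u(0)·u(t))⟩ for each axis u until it levels off. Fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², recording the order S separately from the time wτ1 + (1 − w)τ2.

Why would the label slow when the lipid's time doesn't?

The cause is unsettled. Hydrogen bonds to cholesterol near the label may hold it back, although unlabelled lipids form similar bonds. The host might also slow in motions that an averaged time or a short run hides.

You can decide without knowing the cause. Compare the two slowdown factors across independent runs, and if they differ beyond error, report the measured slowdown as the label's only.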